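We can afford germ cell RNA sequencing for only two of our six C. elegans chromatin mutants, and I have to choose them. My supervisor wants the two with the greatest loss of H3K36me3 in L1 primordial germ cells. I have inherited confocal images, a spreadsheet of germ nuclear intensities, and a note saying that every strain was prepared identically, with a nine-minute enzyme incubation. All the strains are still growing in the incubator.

Sorting that spreadsheet might simply select the two strains that are hardest to permeabilize. Pronase opens some strains in 7 minutes, whereas others need 15–30 and an occasional one never opens in that window, with no known cuticle defect to warn me. Nine minutes could send our sequencing budget after an artifact. I will look for dark somatic nuclei in the old images, but I want the ranking to come from samples digested to a matching state.

First I will collect equal pellets, around 5 µL and at most 40 µL. After a water wash, they get 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) for exactly 2 minutes. I will dilute with 800 µL egg buffer, pellet at 16,000 × g for 1 minute, and wash five times with egg buffer.

Then I will add 100 µL of 15 mg/mL pronase E in egg buffer at room temperature, drawing the worms through a 25-gauge needle a few times a minute. Here is where my attention belongs. Every few minutes, 1–2 µL from every tube goes under the dissecting scope. The moment fragments and dusty-looking single cells increase, that tube alone gets 900 µL L-15 with fetal bovine serum, and I record its time. A 3-minute spin at 1,300 × g, two washes in that medium, and fixation follow.

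In animals with stained soma, my score will be germ nuclear mean divided by nearest somatic nuclear mean, taken within one slice and averaged per worm. That assumes unchanged somatic H3K36me3, which needs checking in chromatin mutants.

A strain that is intact at 30 minutes and unstained stays unranked until I obtain an independent line. Since the timing guidance is informal and from a single lab, I will pilot each strain and see whether replicate scores drift with digestion time before naming our two.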